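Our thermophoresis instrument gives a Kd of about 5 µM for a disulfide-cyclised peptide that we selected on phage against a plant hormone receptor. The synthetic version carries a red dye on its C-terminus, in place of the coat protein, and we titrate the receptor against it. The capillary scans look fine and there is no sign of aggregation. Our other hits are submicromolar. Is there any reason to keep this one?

Your only measurement has a dye on one particular end. That end's tolerance of coat protein does not show that it tolerates a fluorophore, which might hit the receptor or reshape the ring. Whatever the instrument, a nanomolar peptide can then yield a flawless micromolar curve. How often this occurs is not established, so test yours. Move the dye to the N-terminus and repeat, or go straight to unlabelled peptide by surface plasmon resonance. Keep the hit for now, and abandon it only if the dye-free version binds poorly too.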